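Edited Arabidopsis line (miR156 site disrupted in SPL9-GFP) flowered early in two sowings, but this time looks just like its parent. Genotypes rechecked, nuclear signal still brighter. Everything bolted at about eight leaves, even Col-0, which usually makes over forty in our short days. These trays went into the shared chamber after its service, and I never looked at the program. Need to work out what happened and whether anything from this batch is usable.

Most likely the chamber reset to long days or continuous light. Col-0 bolting at eight leaves points to the environment, and strong photoperiodic induction would mask the SPL9 effect.

- Check the program and logs first, then restore 8 hours light, 16 dark, at about 21°C.
- If the program is right, run a light and temperature logger for 48 hours to catch lamps coming on overnight or overheating, since 27°C also accelerates flowering. Either fault needs the engineer back.

This batch can't test the short-day phenotype, but doesn't contradict your earlier sowings. Keep the seed, genotypes and images, which still support SPL9 derepression, and label the leaf counts with the actual conditions.

Resow about 20 plants per genotype, randomized, in a verified chamber, and leave the logger beside them.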